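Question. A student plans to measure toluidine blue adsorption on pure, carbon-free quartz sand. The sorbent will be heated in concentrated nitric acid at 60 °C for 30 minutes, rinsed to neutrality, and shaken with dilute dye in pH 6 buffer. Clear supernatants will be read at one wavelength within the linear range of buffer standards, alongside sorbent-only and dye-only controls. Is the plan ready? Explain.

Model answer. Liquid from a chemically treated solid is being compared with clean standards, and material carried from one step can suppress the response in the next. For example, the enzyme mix USER II cuts DNA adapters well in fresh buffer but poorly in a finished ligation, probably because of something left over.

The acid treatment recalls oxidized biochar, which can release carbon fragments even after washing. These apparently bind dye and shift its band about 35 nm, an effect that survives blank subtraction and makes single-wavelength percentages unreportable.

That requires a carbon framework for the acid to break up. Pure quartz has none, and the rinsing and buffer take care of residual acid. The plan is therefore ready. Subtract the sorbent blank, convert the readings to control (C0) and residual (Cf) concentrations, and report 100 × (C0 − Cf)/C0.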